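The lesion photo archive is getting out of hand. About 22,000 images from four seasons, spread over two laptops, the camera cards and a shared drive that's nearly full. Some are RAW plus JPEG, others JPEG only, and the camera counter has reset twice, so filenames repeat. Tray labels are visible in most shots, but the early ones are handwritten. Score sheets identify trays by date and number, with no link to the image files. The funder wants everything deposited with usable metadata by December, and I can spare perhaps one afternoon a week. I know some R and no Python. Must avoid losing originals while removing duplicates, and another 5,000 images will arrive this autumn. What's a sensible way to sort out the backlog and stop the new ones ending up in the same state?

Make one complete, backed-up copy first, identify duplicates by checksum, and link images to scores through a single CSV. R and the free ExifTool will do all of it.

- Spend the first afternoon copying everything to an external drive, one folder per source, and mirror it to a second kept elsewhere. Two 4 TB drives should be ample. Never edit these copies.

- Next, build an inventory with list.files(), tools::md5sum() and exifr, recording path, checksum, capture time and camera. Matching checksums mean true duplicates, whatever the filenames. Pair RAW and JPEG files by filename stem and capture time, and keep both.

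- On the third afternoon, copy one file per checksum into a new archive, named by date, time and original number. Check that new names are unique before copying, verify checksums afterwards, and keep the old paths in the CSV.

- Give most of the remaining time to tray numbers. Sort by capture time, enter the number for only the first image of each tray, and complete the rest with tidyr::fill(). Join to the score sheets by date and tray, watching for a wrong camera clock, and spot-check about 5%. This will probably beat OCR on handwriting.

Start with the newest season and time one session. If the pace won't get you to December, hand the label reading to a student, or ask the funder to accept date and experiment metadata for early images. Mark uncertain matches as uncertain.

Contact the repository now about size limits, required fields and whether it wants RAW files. The BioImage Archive is worth asking if the funder has no preference. Try a small upload a month early, with a README explaining the columns and scoring scale.

For autumn, set the camera clock and put a printed QR label with a unique tray ID in every shot, using that ID on the score sheet too. Run the same import script after each session, and format cards only once two verified copies exist.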